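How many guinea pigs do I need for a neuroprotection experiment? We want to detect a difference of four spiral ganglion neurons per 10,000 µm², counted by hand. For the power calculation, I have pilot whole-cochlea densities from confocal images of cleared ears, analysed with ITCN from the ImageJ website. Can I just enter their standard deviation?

You could end up requesting far too many animals. That ITCN version reportedly has its threshold fixed at 0.0 and counts about 1.6 times what a person does. Scaling the standard deviation that much multiplies the required sample by roughly two and a half.

If your dialog lacks a threshold field, reanalyse the pilot with UC Santa Barbara's version at 0.1. Otherwise, for a provisional estimate, multiply the existing densities by 0.63 and recalculate their spread. This conversion is only lightly validated, so check both mean and spread against blind hand counts before ordering animals.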